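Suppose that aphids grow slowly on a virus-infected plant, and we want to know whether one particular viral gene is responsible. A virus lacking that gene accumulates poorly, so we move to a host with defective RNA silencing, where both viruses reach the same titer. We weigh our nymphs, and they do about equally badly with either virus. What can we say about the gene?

Most people would call it irrelevant, but the host mutation may have changed why the aphids suffer. Underfed and poisoned insects can weigh the same. So run mock, intact and deletion treatments in both hosts, record phloem ingestion electrically, and move weighed nymphs to healthy wild-type plants alongside their mock controls. Less feeding followed by a recovered growth rate means deterrence. Undiminished feeding without recovery suggests toxicity. Anything else stays unresolved. Now ask which treatment behaves like intact virus in the normal plant. If the deletion virus does, that mechanism can be triggered without the gene.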